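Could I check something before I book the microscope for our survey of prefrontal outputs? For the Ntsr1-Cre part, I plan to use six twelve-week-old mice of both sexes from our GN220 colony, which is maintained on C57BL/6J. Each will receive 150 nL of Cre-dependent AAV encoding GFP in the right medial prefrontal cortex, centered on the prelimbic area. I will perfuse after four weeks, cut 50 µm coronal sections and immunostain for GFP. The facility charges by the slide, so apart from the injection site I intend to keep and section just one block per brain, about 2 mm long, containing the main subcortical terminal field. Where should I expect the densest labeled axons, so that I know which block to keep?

Our first guess would be the thalamus, chiefly the mediodorsal nucleus, because GN220 labels layer 6 corticothalamic neurons in sensory cortex. But that prediction requires Cre to mark the same cells in prelimbic cortex, and nothing here establishes that. This is a BAC transgene whose expression varies by area, and its layer 6 pattern is less dependable in medial frontal cortex. We risk labeling few cells, or a different population, such as layer 5 neurons projecting mainly to the medial striatum and accumbens, though labs' results with Ntsr1-Cre mice differ here, and some find mainly layer 6 corticothalamic cells.

Could the other details settle it? Four weeks is ample for GFP to fill axons, and neither sex nor the C57BL/6J background should redirect the projection. A small injection restricts where the virus goes, but cannot tell us which cells carry Cre.

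Could one block cover both possibilities? Using approximate atlas positions, the accumbens begins about 1.8 mm in front of bregma and the mediodorsal nucleus ends about 2.1 mm behind it. We would need 1.8 + 2.1 = 3.9 mm, nearly twice our allowance, and an error of half a millimeter would not change that. Choosing wrongly could therefore discard the main field in all six brains.

Fortunately, we pay for slides, while storing tissue costs almost nothing. A 2 mm block yields 2,000 / 50 = 40 sections, whereas every sixth section across 4 mm yields only 4,000 / 300, or about 13.

So we should keep all six brains in cryoprotectant and choose the block after examining the first brain's injection site and that sparse series from striatum through thalamus. If the labeled somata lie in layer 6, we can be fairly confident of the right mediodorsal and neighboring thalamus, within about 0.3 to 2.3 mm behind bregma. If they lie more superficially, we should expect striatum. We cannot be sure enough of the thalamus in this region to discard tissue before looking.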